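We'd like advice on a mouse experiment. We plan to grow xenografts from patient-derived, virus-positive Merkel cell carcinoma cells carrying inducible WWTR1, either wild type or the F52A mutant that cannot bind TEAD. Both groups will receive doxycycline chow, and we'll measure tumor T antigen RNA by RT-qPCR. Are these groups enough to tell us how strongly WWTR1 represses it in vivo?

Add a group with GFP in the same vector, on the same chow. In cultured MKL-1 cells, F52A increases T antigen RNA while wild type decreases it, so a mutant baseline inflates repression. Your tumors may or may not behave that way, and two groups cannot tell you.

Compare each WWTR1 group separately with GFP, keeping F52A to show whether repression depends on binding TEAD. If F52A tumors closely match GFP tumors for T antigen, you can use them as the baseline. If they differ, report both groups against GFP.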